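Confirming negative complementation results in yeast

When you test whether a plasmid-borne gene replaces an essential Saccharomyces cerevisiae gene, plating sporulated Magic Marker diploids on haploid-selection medium can miss about a third of real rescues. The misses include partial rescue and even rescue by yeast's own gene. Dissecting tetrads from the ordinary heterozygous deletion strain recovers them, so dissect plating negatives before calling them.

The cause is unknown. Background colonies might hide weak rescue, though that would not readily explain missed native genes. Alternatively, light plating, short incubation or faulty Magic Marker stocks might be responsible, in which case adjusting the plating or replacing the stock could suffice.

The problem is known for Candida albicans and native genes expressed from the URA3 centromeric vector pAG416GPD, with about 0.00045 OD600 units plated on selection medium lacking uracil and grown for two to three days at 30°C. Whether it extends to other vectors, promoters or donor species is not established. Plating alone is reasonable if you only want some working replacements and will leave the rest unresolved.

To dissect, transform the ordinary heterozygote separately with your construct, empty vector and the native gene. One workable protocol is to grow transformants overnight without uracil, wash twice with water, and sporulate for five days in 2% potassium acetate at 1–1.5 OD600 units per mL. Dissect on nonselective medium so that wild-type spores can grow too, and keep the plates about a week in case small colonies appear.

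Empty vector should give at most two survivors per tetrad, whereas rescue gives some tetrads with three or four. Do not demand four or discard small colonies. Replica-plate onto YPD with G418 and onto 5-FOA. Count a spore as rescued if it resists G418, showing that it carries the deletion, and fails on 5-FOA, showing that it needs the plasmid. Call rescue partial when these colonies are consistently smaller than those rescued by the native gene. Call a negative only when both controls behave and plenty of wild-type spores inherit the construct, shown by growth without uracil, yet no deletion spores are rescued. Even then, the gene could still do the same job in its own species.

Results differ between labs, so check your own strains. Plate a few negatives with both controls, also trying more cells and longer incubation, and dissect in parallel. If only tetrads reveal rescue, dissect every negative. If standard or adjusted plating matches tetrads and native controls pass, screen that way and dissect important negatives. Without this check, dissect every negative.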